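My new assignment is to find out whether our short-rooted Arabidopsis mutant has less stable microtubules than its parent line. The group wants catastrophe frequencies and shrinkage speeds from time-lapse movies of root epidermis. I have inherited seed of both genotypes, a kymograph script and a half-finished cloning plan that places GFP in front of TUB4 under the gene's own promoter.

Every rate depends on my seeing individual microtubule ends, and the planned construct won't show them. Unmodified GFP-TUB4 enters microtubules in shoots but sits in the cytosol of root cells. I could even mistake that blur for depolymerization in the mutant. Hunting for a better insertion is unlikely to pay, and driving it with 35S makes seedlings sickly.

The edit I need is T166A, with residues counted from tubulin's initiator methionine. Alanine there greatly improves root incorporation, probably by preventing phosphorylation, though that is unproven in plants. The N-terminal GFP and roughly 1.5 kb of native promoter can stay.

I'll inspect roots from about ten lines, rank them by filament crossings per micrometre and verify the filaments by immunostaining. After checking elongation, skewing and twisting against untransformed plants, I'll cross one good insertion into the mutant.

Sharp filaments won't prove that the dynamics are normal, so I must compare against an independent marker before reporting rates. If our mutation turns out to involve NEK6 or tubulin phosphorylation, I'll need that marker throughout, since I will have removed a candidate regulatory site.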